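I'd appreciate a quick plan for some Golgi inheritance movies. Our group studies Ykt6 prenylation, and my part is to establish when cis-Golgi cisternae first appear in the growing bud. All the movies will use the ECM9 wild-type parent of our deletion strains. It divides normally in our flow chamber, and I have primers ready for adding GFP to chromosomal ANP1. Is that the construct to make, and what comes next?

Make the Anp1-GFP strain as planned. You would need a different marker if you were filming cells with compromised mannosylation or Golgi recycling. In ecm9Δ, for example, Anp1 fusions can be hard to obtain, and reduced Golgi enzyme levels can make cisternae hard to see. Your movies use only the parent, where both processes are intact.

1. Integrate GFP at the C-terminus, confirm the junctions by PCR and keep two independent isolates.
2. Check that both show distinct puncta and divide at the untagged parent's rate.
3. Load log-phase cells into the chamber and hold the temperature and medium flow steady.
4. Record stacks covering mother and bud every few seconds around bud emergence. Use the lowest illumination that reveals puncta, and confirm that the buds keep growing.
5. Score the time and bud size at which the first punctum appears, using a fixed detection threshold. Remember that individual cisternae lose Anp1 as they mature.
6. Repeat on separate days with both isolates to see how reproducible the timing is.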